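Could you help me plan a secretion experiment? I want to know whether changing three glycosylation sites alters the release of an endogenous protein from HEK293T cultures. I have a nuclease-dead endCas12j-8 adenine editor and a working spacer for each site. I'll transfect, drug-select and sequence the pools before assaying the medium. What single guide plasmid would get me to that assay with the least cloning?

A rushed design would put tRNAs or ribozymes between the guides, because Cas12j needs its RuvC site to process arrays in vitro and yours is inactivated. Yet in transfected HEK293T cells, your editor edits three sites without them.

Clone your spacers behind one U6 promoter, each preceded by a direct repeat, and expect editing at all three sites. Ending the array with one HDV ribozyme gives the layout known to perform about as well as separate guides. Omitting it might cost some efficiency, but editing remains efficient. For the least cloning, begin with repeats and spacers alone.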